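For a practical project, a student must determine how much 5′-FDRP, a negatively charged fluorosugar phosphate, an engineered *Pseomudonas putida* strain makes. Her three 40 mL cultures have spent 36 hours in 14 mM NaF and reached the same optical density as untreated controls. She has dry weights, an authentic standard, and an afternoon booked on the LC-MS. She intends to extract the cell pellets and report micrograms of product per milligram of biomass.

**Which sample is missing from her plan?**

She needs the medium, which probably holds most of the 5′-FDRP. Pellets alone could make a productive strain look idle.

**Why don't charge and healthy growth guarantee retention?**

Charge restricts diffusion only through intact bilayers, and optical density can hide cells damaged by fluoride. An exporter might also contribute, so the route remains uncertain.

**How should she calculate production?**

She should multiply concentration by volume for medium, wash, and pellet, divide each by its spike recovery, and divide the sum by cell dry weight.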